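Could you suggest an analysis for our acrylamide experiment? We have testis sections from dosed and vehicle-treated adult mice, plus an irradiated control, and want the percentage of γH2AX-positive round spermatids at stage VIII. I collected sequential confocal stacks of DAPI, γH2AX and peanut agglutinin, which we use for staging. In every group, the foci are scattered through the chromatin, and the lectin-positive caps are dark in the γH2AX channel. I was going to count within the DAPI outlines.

Your plan is sound. I would change it only if γH2AX traced the acrosome, because signal from that structure can fall inside a nuclear outline and be counted as damage. Such cross-reactivity has been suggested but never established, and findings vary between labs. Everyone has to check their own sections with an acrosome marker, since sex-body staining and primary omission cannot expose it. Your staging channel already supplies the answer: the caps are unstained at the stage you are scoring, so there is nothing to mask.

Code the files and use each full DAPI outline, working through individual planes. Begin by calling a cell positive when a focus reaches twice the nucleoplasmic background across two planes. Tune that cutoff on the vehicle and irradiated sections, then hold it fixed. Calculate a percentage for each mouse and compare the groups. Verify any increase with a different γH2AX antibody and TUNEL or comet.

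If you later include elongating spermatids, look at the lectin channel for those stages too, and compare like steps, since remodeling generates real γH2AX.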